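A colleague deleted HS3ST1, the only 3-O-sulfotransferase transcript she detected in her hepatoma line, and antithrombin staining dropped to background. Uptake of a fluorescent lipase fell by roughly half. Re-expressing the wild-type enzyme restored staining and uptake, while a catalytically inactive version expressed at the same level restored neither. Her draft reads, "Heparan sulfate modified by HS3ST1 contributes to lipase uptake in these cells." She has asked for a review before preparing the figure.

Most people would begin by comparing uptake in the parental, knockout and reconstituted cells, and would credit the difference to the enzyme's products. That is the right approach here.

Extra work becomes necessary when someone uses such a knockout to claim that 3-O-sulfation is absent or unnecessary. Antithrombin reports only certain motifs, and negative qPCR results do not exclude an enzyme's products, so plenty of 3-O-sulfate may survive unnoticed. Her claim, however, rests on a decrease that only the active enzyme reverses. Whatever else remains on the cells, the products of HS3ST1 contribute. She does not need mass spectrometry to say so, and can finish the analysis in the ordinary way.

1. Apply the same live, single-cell gates to all four lines, and confirm that they received the same lipase concentration for the same time.
2. Subtract each line's background fluorescence, using the assay's usual correction for ligand left on the surface.
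3. Divide each corrected signal by the corrected parental signal from the same day, and plot every independent experiment as its own point.
4. Estimate the difference between parental and knockout cells, and between active and inactive rescue, with confidence intervals. Use the corrected signals paired by day, and count experiments as the replicates. The rescue comparison matters most, because it ties the effect to catalysis and argues against a clonal quirk or an off-target edit.
5. Show enzyme expression and antithrombin staining alongside uptake, so readers can see that both constructs were made and only one restored the binding sites.

The legend should simply report the uptake that remains in the knockout, since these experiments do not establish its route. Her sentence makes no claim about that portion and can go into the paper as written.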